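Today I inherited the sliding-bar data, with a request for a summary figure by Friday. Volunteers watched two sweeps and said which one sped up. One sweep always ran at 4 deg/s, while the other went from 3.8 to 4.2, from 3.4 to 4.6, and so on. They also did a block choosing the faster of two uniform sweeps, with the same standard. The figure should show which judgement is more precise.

The two sweeps end only half a step apart, and that difference alone reveals the answer. I'll therefore score 3.4 to 4.6 as (4.6 − 4)/4 = 0.15. Using the entire step would make equally sensitive volunteers seem about 1.4 to 2 times worse, depending on strategy, and dividing by 3.4 would push this value to 0.35.

I'll fit accuracy against (v_end − 4)/4, fit the uniform block against (v_test − 4)/4, and compare thresholds at the same accuracy. Entire steps get a separate, labelled panel. A gap appearing only there won't establish poorer sensitivity.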